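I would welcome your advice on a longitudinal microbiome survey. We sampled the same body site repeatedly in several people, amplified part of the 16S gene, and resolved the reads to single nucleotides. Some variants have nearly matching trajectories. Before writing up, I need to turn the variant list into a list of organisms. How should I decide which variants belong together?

The usual approach merges variants whose ratio is constant apart from memoryless noise and splits those whose ratio is autocorrelated. It can err either way. Separate organisms that share a habitat or depend on each other may track within counting noise, while copies from one genome can drift when coexisting strains carry them in different proportions. Let genomes make the decision.

1. Shortlist strongly correlated pairs within each person. Examine counts and proportions, since depth and normalization can each produce correlation.
2. Classify both members with a curated reference, preferably one for your body site, and calculate their identity to each other.
3. Run local BLAST with both sequences against whole genomes of both taxa and their close relatives. Keep each variant's best full-length match in every genome. This step matters most, and a database with one 16S sequence per species cannot substitute, because it omits divergent copies.
4. Merge a tightly covarying pair when both match exactly at different loci of one genome. If the ratio drifts, mention that several strains may contribute.
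5. Keep a pair apart when each matches a different taxon closely and the other's genomes poorly, even if the ratio never moves. Your yardstick is the divergence among copies within those genomes, usually about 1% or less. Report a possible interaction or shared habitat.
6. Call close variants unresolved if no genome holds both, and give totals both ways. Assemblies often collapse rRNA copies, and your subjects' strains may be unsequenced.
7. Test each merge by comparing its read ratio with the genomic copy ratio and looking for samples rich in only one member.

Where genome coverage is poor, taxonomy can still separate distant pairs, but merges are provisional. The procedure has had little validation and its error rates are unknown, so sequence isolates from your subjects for any critical call.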